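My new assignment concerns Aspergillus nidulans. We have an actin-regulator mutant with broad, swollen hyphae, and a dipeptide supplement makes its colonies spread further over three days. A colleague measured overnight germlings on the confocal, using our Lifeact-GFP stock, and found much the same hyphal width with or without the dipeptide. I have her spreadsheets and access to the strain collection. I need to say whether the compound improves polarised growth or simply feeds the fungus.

These widths come from hyphae that were built while an actin-binding peptide was present inside them. Lifeact alters actin dynamics and can partly correct a mutant's shape, so even my colleague's controls may be partly rescued. Comparing her two columns could therefore understate the dipeptide's effect. Support for this comes from a single fission yeast mutant, and I'll have to establish whether it applies to Aspergillus.

First, I'll fetch reporter-free strains and stain them with calcofluor. Width at the septum, septal curvature, septal number and brightness each get their own score. I'll check growth in the imaging conditions too, because a three-day colony benefit may not exist overnight.

Second, and most important, I'll grow parent and mutant side by side in every combination of reporter and dipeptide. A more normal untreated mutant in the tagged stock means suppression. Neither colony size nor lingering actin defects can settle this.

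Third, each independent spore preparation gives me R = untreated width − treated width, and M = R(untagged) − R(tagged). The interval for masking is mean M ± t × SD/√n, for n preparations. Any reporter effect on baseline or response sends me to untagged hyphae, with phalloidin for actin if I can get it to stain reliably.

Fourth, I'll remove a peptidase that cleaves the supplement and follow growth through a twofold dilution series. Feeding predicts a higher required dose, whereas better rescue suggests the uncleaved molecule. An unchanged curve decides nothing, since other peptidases might cover the loss.

Fifth, I'll image that double mutant at a working dose, which may uncover a shape response. It needs its own unsupplemented control, as the deletion could narrow hyphae unaided.

Sixth, I'll try the two free amino acids and, separately, an importer deletion. Action of the intact dipeptide inside cells predicts weak rescue in the first test and none in the second.

If plainly swollen untagged hyphae grow better yet stay swollen, I can't blame Lifeact.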